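Species-specific RNA probes are meant to apportion the malaria parasites in a tissue among species. They can pass their controls yet miss parasites, possibly because the RNA is folded. Shares calculated from the summed counts then exaggerate whichever species stains better.

PCR ratio tests count gene copies, but a variant beneath a primer can silence one copy, giving tightly agreeing replicates that are all one too low. In both methods, unequal detection creates an error that only an independent measurement reveals.

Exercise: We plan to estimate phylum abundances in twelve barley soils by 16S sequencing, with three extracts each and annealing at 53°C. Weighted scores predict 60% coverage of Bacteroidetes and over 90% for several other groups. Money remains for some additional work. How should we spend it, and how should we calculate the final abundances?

Solution: These estimates rest on one recognition step applied to many targets, so further replicates would reproduce its preferences. The primers act as the probes did, with phyla for species. Unlike the copy count, however, a mismatched group's share can rise, perhaps because its rivals amplify still less. Dividing Bacteroidetes by 0.6 could thus enlarge an overestimate.

Coverage supplies neither a correction factor nor a dependable direction of bias. Compare the weighted scores with raw mismatch counts, which may agree better with sequencing. Spend the money on qPCR of the same extracts for total bacteria, Bacteroidetes and the dominant groups. Report unadjusted read shares with their ratios to qPCR shares, marking ratios above or below one by more than replicate variation.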